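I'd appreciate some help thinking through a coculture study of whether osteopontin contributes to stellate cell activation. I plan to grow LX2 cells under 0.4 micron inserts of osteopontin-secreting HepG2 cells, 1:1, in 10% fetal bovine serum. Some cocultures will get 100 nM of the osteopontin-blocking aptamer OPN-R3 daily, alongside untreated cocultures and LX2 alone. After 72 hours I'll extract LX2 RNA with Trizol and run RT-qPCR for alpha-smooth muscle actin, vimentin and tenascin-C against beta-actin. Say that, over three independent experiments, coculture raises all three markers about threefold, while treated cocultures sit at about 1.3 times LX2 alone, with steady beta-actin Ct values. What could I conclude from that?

Going from threefold to 1.3-fold means that the aptamer removes about 85% of the coculture-induced increase. The insert keeps the cell populations apart, so this reflects soluble signalling and changes in LX2 RNA.

The main alternative is that the aptamer suppresses these genes independently of osteopontin, since you have no control oligonucleotide. However, 100 nM without transfection is a modest exposure, and steady beta-actin Ct values argue against substantial toxicity or a normalisation artefact. A nonspecific effect would have to return three activation markers almost to baseline while sparing the reference. That is possible, but much less likely than blockade of the intended target. A nonbinding mutant aptamer would test it directly.

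Degradation by serum nucleases is not a convincing concern, because you replenish daily and degradation would weaken inhibition, so it could not explain this result.

The aptamer can also reach both compartments. It could block osteopontin acting directly on LX2, or interrupt osteopontin signalling in HepG2 and thereby reduce another secreted activator. Either route could account for much of the effect, but both still make osteopontin a contributor.

You could reasonably conclude that extracellular osteopontin contributes substantially to the HepG2-induced rise in LX2 activation markers. That conclusion applies to transcripts in this coculture and leaves open which cell supplies or responds to the relevant osteopontin. I would add the mutant aptamer for publication, and use alpha-smooth muscle actin protein or collagen output if you want to claim functional activation.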